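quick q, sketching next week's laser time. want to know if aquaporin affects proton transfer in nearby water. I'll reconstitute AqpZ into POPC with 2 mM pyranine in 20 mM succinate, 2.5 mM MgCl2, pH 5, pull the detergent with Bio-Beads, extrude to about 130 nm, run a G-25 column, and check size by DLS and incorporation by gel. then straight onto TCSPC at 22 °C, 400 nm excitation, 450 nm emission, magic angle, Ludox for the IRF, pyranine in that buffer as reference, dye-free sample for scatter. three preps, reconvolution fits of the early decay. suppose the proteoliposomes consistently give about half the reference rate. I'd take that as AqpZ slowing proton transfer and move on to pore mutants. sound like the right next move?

Your optical setup should report the right process. At pH 5, ground-state pyranine is protonated, 400 nm excites that form, and its decay at 450 nm follows proton loss. Transfer takes roughly 100 ps, which may approach your instrument response, but reconvolution should resolve a twofold change. Vesicle scatter would tend to make the decay look faster, and your dye-free sample covers it. Magic-angle detection removes rotational effects. Succinate can accept protons directly, but it is nominally matched in the reference.

The harder question is which water the dye samples. A 130 nm vesicle at 2 mM holds roughly a thousand pyranines. If they are evenly distributed, only about 5% lie within a nanometre of the membrane, and fewer still sit beside AqpZ. Water behaves much like bulk beyond that distance, so a local protein effect could hardly halve the overall rate. Such a large change suggests that much of the dye is at the interface, or that the lumen differs from your reference solution.

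Both can happen without aquaporin. Pyranine is highly anionic and can associate with choline headgroups, and magnesium binding to POPC may encourage this. Interfacial dye has less mobile water and poorer access to succinate, which can slow transfer. Residual detergent could alter that environment further. Your comparison changes lipid, encapsulation, detergent history and protein together, and neither DLS nor the gel separates their effects. Pore mutants could then all look like wild type simply because the bilayer produced the signal.

I would hold off on the mutants and make one addition next week: protein-free POPC liposomes taken through the same detergent, Bio-Beads, extrusion and column steps, with matched lipid, dye and size. Use those as the baseline, and move to mutants only if AqpZ slows transfer beyond it. I am confident that the buffer comparison alone cannot assign the effect to AqpZ, and moderately confident that the membrane would explain much of it.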